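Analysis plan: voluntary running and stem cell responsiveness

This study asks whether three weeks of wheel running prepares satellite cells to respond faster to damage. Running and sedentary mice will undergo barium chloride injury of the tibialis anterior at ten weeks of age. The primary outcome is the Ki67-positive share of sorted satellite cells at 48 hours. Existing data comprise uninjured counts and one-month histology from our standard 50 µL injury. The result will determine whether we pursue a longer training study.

A simple comparison after the standard injury could mistake better tolerance of barium chloride for faster activation. Injecting 50 µL eliminates most satellite cells early and delays division among the remainder. The effect later fades, so our one-month histology cannot support that dose.

Both groups will instead receive 10 µL of 1.2% solution by microsyringe, under anaesthesia with analgesia. We still anticipate losing about half the cells. Because this volume is not an established optimum, we will pilot each group at 18 and 48 hours.

Retention will be calculated within each group as injured divided by uninjured cells per muscle, and verified by Pax7 staining. Retention far below one-third at 18 hours, or intact patches at any section level, will prompt a review of injection technique. Muscles per sample will equal the cell requirement divided by a conservative pilot yield.

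Ki67 percentages will appear with absolute counts and be interpreted as cycling among survivors. If retention differs between groups, we will not attribute a Ki67 difference to activation speed alone.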